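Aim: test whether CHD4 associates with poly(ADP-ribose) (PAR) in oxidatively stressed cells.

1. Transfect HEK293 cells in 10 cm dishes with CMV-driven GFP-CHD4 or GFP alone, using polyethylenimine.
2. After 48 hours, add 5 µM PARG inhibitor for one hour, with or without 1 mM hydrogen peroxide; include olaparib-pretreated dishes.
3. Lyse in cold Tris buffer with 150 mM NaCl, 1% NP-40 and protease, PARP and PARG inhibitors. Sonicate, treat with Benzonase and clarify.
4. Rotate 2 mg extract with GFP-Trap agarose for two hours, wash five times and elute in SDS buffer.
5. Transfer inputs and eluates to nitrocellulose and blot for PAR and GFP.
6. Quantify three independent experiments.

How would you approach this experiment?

PAR is made and destroyed within minutes, so my first concern is whether the polymer on the blot reflects what was in the cells. The PARG inhibitor should preserve it during peroxide treatment. Sonication creates DNA breaks that could activate PARP1 in the extract, but the lysis buffer inhibits both synthesis and degradation. PARG inhibition also raises basal PAR, which the dishes without peroxide will show.

Next I wonder whether the relevant material reaches the beads. CHD4 and PARylated proteins on chromatin could be lost in the pellet, but sonication and Benzonase before clarification should release much of them. That treatment also reduces bridging through DNA or RNA, while PAR should largely survive because its linkages differ from those of ordinary nucleic acids. Five washes may remove weak partners, making a negative less informative than a positive. GFP alone reports sticking to the tag or beads, and olaparib tests whether the signal depends on PARP activity.

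At the blot, free PAR would be poorly retained on nitrocellulose, but most cellular polymer under PARG inhibition should remain attached to proteins and transfer with them. Very heavily modified species may transfer inefficiently, though the inputs will show whether induced PAR is detectable.

The signal could come from PAR attached to CHD4 itself, from CHD4 binding polymer on another protein, or from a modified partner in its complex. This design cannot cleanly distinguish those possibilities, which would matter for a claim of direct binding or covalent modification. All of them, however, fit the stated aim of association.

I would go ahead as planned. I am fairly confident that peroxide-enhanced, olaparib-sensitive PAR in the GFP-CHD4 eluate, above GFP alone and relative to recovered bait, would support association of the expressed protein with PAR. The main residual risk is missing a weak or transient interaction.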